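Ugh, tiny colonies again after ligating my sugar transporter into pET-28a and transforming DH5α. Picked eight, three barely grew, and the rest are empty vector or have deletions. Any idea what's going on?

Your transporter is most likely toxic, so you're selecting for clones that have lost or broken it. DH5α has no T7 polymerase, but a little transcription from cryptic promoters in the vector or insert can be enough with a membrane protein. The three that barely grew are your best candidates, so colony PCR them, patch them onto fresh plates, and sequence the whole plasmid from any positives.

For the next attempt, recover and plate at 30°C or room temperature on LB with 25 to 30 µg/mL kanamycin, wait two or three days, and pick the smallest colonies. Add 0.5% glucose, unless your protein transports it, although it helps mainly later in DE3 strains. The more effective change is lower copy number, using a pcnB strain or CopyCutter EPI400. Miniprep 10 mL from a fresh colony and avoid repeated passaging.

Vector background may be adding to the problem, since even a few empty plasmids take over when correct clones are sick. Digest fully with both enzymes, dephosphorylate, gel purify, and plate a vector-only ligation alongside. Similar counts on both plates mean the background needs fixing. Also run a colony-free check by PCR across a junction in the ligation mix, since a product shows that the insert is going in. If the deletions keep sharing endpoints at repeated sequence, suspect recombination and use NEB Stable at 30°C.

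If you still get nothing intact, clone a version with an early stop codon in parallel. If that goes in easily, the protein is the problem, and I'd move to a tightly repressed, lower-copy vector such as pBAD33, adding a ribosome binding site. If it also fails, suspect the DNA itself or an internal promoter, and order a recoded gene.

Once you have a good pET clone, express it in C43(DE3) or Lemo21(DE3) from fresh transformants, starting with 0.1 mM IPTG at 18 to 20°C.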